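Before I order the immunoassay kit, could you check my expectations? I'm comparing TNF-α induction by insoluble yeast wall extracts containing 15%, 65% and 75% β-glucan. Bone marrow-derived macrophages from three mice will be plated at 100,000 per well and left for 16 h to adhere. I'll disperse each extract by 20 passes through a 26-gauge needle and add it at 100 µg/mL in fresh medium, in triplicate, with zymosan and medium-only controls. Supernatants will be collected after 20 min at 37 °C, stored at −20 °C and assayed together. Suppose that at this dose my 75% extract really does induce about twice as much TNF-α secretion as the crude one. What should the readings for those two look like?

Let's put the steps on a clock. Resting macrophages hold essentially no ready-made TNF-α. Our insoluble particles must settle and engage receptors, and then the cells must transcribe the gene, translate the protein, move it to the surface and cleave it into the medium. Even with a strong soluble stimulus, secretion only starts becoming measurable at roughly 30 to 60 minutes, and it builds over hours.

We are collecting at 20 minutes, and the fresh medium has removed anything that accumulated overnight. For a twofold difference to show, both extracts would need to produce signals above background by then, which is very unlikely. Freezing the supernatants or buying a more sensitive kit won't supply protein that hasn't been released.

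If we move to several hours, could we still shortchange the purified extract because it acts more slowly? Its response would have to lag by hours to reverse the ranking. Both preparations are particles acting through rapid innate signalling, so an 8 h collection should capture the difference you describe.

As written, we should expect both the 75% and crude extracts to read about the same as medium alone, probably below the quantification limit, with no meaningful twofold ratio. Zymosan will probably look blank too. Let's collect at about 6 to 8 h instead, ideally after a small pilot at 2, 4, 8 and 24 h to choose the time and sample dilution. Then, on your assumption, the 75% extract should read about twice the crude one after background subtraction.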